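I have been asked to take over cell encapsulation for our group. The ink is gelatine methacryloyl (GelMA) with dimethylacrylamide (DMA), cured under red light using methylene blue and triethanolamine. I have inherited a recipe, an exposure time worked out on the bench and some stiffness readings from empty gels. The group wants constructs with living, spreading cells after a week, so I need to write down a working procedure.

A briefly cured gel can be solid while most of its DMA is still free, and that monomer is far more toxic to warm cells than to cold ones. Hurrying into warm washes would therefore not protect my cells enough. Above all, I need to keep them at about 4 °C until washing is finished.

1. I will limit DMA to about 2%, install the lamp in a 4 °C enclosure, and precool the moulds and medium.
2. I will dissolve the GelMA warm and use cell-free ink to learn how cool it can get while remaining pipettable.
3. I will harvest cells for each batch, because hours of waiting harm them even on ice, then add them to the cooled ink and cast promptly.
4. I will cure at 4 °C. For 4% GelMA, my starting point is ten minutes at 625 nm and about 44 mW/cm². The inherited exposure needs rechecking because cold slows the reaction. Chilled gelatine also sets without crosslinking, so an empty gel must survive an hour at 37 °C.
5. I will wash once or twice at 4 °C for ten minutes, with about 3 mL per 50 µL gel, allowing longer for thick pieces. Only after another medium change will I incubate them.
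6. I will hold chilling time constant and measure stiffness in both cold-cured gels and room-temperature controls. Cooling first stiffens some GelMA formulations, so the old readings may not apply.
7. I will assess viability and spreading in both groups on days 0, 1 and 7. The first stain misses delayed death, while a moderate dip the next day can be followed by recovery.

The evidence covers just one fibroblast line and one chemistry, and the separate benefit of cold washing is untested. I will check that our cells tolerate the cold alone before committing a full batch.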